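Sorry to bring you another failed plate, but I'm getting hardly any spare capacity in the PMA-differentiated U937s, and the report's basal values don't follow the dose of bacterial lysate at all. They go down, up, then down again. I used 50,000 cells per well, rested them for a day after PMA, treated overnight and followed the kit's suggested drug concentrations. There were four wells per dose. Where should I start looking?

Start with how many cells stayed attached. U937s can lift during washes, and with four wells per dose, uneven loss easily produces a zigzag.

- Compare each well's basal OCR with images or nuclear counts. If they track, normalize to counts, coat with poly-D-lysine and wash gently. If OCR follows plate position instead, scatter the doses.
- For spare capacity, look at the untreated wells. If they also lack it, titrate FCCP from 0.25 to 3 µM in medium containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Failing that, rest the cells for 72 hours after PMA.
- If only treated wells lack it, that may be a real effect of activation.

I'd run that titration next, then repeat the doses with six to eight wells each. If treated wells read high after rotenone/antimycin, add matched wells without FCCP to check whether a drug-triggered oxidative burst might be inflating the background subtracted from basal.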